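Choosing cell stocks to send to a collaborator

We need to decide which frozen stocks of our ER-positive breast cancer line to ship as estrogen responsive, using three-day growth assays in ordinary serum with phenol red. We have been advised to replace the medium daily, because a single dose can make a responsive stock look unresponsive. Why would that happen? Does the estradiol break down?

Estradiol decay is not the explanation, and neither is poor aeration. The cells release something into the medium that raises baseline growth and reduces the additional response to estradiol. Re-dosing or raising the dose in that medium does not help. The factor is unidentified, and whether it inhibits estrogen signaling or already drives the same ER-dependent growth is unsettled. Removing the old medium works in either case.

A flat single-dose result is therefore poor grounds for rejecting a stock or declaring it saturated by background estrogen.

Seed each stock at about 10,000 cells/mL in 12-well plates. Starting the next day, completely replace the medium daily with fresh medium containing about 1.1 nM estradiol or vehicle. Count three days after the first treatment, and divide by that stock's vehicle count on the same schedule. Before rejecting a stock that stays flat, test it in stripped serum without phenol red, where responsive cells should show a large increase. Ship the stocks that respond, along with the medium and schedule that revealed the response.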